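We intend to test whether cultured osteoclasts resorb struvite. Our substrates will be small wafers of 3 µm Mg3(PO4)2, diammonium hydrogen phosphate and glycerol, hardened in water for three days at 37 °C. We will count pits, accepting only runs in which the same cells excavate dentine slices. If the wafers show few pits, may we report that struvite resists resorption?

Most reviewers would ask whether the cells were active, which your dentine control answers. My question concerns relying on a very intensive preparation to deliver the most product. Yields often turn downward once an unwanted process gains more than the wanted one. Bacterial geneticists see this when extra donor cells, added to deliver more DNA, kill recipients through repeated mating.

Your excess is in the grinding. In glycerol pastes, powder this fine converts no better than coarse powder and forms dittmarite with very little struvite. It probably limits water entry, even into small wafers, favouring the mineral with one crystal water over that with six. You would be blaming a phase that your cells had hardly met.

Make the wafers from powder near 13 µm, substituting about a quarter fines only if you need easier injection into moulds. Quantify the phases by Rietveld refinement after three and seven days, before seeding. Even coarse powder gives only about two-fifths struvite at three days, so report resorption for a cement of that measured composition.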